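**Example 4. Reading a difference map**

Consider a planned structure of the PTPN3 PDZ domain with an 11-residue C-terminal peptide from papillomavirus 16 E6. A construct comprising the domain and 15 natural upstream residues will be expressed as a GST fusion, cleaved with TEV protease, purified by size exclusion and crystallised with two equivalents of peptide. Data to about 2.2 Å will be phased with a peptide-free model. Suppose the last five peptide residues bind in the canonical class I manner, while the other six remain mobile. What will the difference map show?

I start with what is being subtracted. The map compares the crystal's observed amplitudes with those calculated from a peptide-free model, so anything ordered that the model lacks can appear as positive density. Besides the peptide, that includes waters and any ordered part of the 15 upstream residues. Could that extension be mistaken for the ligand? It would have to lie in the binding groove, and it has no free C-terminal carboxylate to offer the binding loop. Any density for it should also connect to the domain's N-terminus. TEV cleavage removes the upstream GST without creating a new C-terminus on the domain, so I see no likely impostor there.

Next I wonder whether the peptide could be too weak to see. At typical crystallisation concentrations of several hundred micromolar protein, two equivalents and an affinity of tens of micromolar would give roughly 80–95% occupancy. The bulk-solvent correction will fill the unmodelled groove and subtract a little signal, but neither effect should hide five ordered residues at 2.2 Å. Because the phases come from a model without peptide, they will not favour its appearance.

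I therefore expect continuous positive Fo−Fc density, clear at about 3σ after initial refinement, in the groove between strand β2 and helix α2. It should fit Arg-Glu-Thr-Gln-Leu as an extended strand antiparallel to β2. The terminal leucine will occupy the hydrophobic pocket, with its carboxylate against the backbone amides of the binding loop, and the threonine at −2 will hydrogen-bond to the conserved histidine at the start of α2. Exposed side chains, especially the arginine, may be weaker. The density will fade beyond position −4, and the six mobile residues will give neither interpretable positive density nor negative peaks, since they were never modelled. I would build five residues and record the rest as disordered.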